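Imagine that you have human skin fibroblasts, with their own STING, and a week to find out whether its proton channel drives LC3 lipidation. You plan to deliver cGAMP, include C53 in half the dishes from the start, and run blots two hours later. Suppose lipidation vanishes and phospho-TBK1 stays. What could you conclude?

You could conclude little about the channel. Given together with cGAMP, C53 strands STING short of the Golgi, and phosphorylation can carry on regardless. Experience varies among labs, so look down your own microscope, at your own dose.

Let STING reach the Golgi, apparently around 30–60 minutes in fibroblasts, then add C53 before lipidation develops. If lipidation still fails, interrupted proton flow is the leading explanation, with altered protein shape or coupling to the lipidation machinery as runners-up. Count that result only if you see STING leave the Golgi too.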